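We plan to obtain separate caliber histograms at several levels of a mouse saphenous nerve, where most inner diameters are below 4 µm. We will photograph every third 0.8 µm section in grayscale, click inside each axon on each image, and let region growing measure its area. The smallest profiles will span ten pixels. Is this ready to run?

Sparse sampling of small objects can cause trouble when a position found in one view becomes the starting point in the next. In serial tracing of axons like yours, skipped sections add more failures than the shorter series saves, probably because transferred seeds land outside their axons. Such tracing calls for every section.

That problem requires a seed to travel between images, and yours never do. You place each one by hand in the profile being measured, and separate histograms need no matching between levels. The gap therefore cannot make a fill miss. Go ahead with every third section, converting areas with d = 2√(area/π).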